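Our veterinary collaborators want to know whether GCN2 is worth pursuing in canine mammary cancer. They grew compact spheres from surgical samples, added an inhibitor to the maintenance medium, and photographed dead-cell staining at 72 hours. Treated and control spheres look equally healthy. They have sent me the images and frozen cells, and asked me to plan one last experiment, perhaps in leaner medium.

I should repeat vehicle and drug with and without Y-27632, once I have confirmed that their medium contains it. This routine survival supplement can erase the core killing that GCN2 inhibition causes in colon spheres. Support for that is limited and labs' results are mixed, so I must test it in dog tissue.

Leaner medium would leave the supplement in place, and compact cores already run short of nutrients. I will form spheres for three days, wash, and dose in rich medium, checking that withdrawal itself preserves viability, size and compaction.

After 72 hours, I will score dead stain in core and rim as integrated density − (object area × mean background), against each arm's own vehicle. Killing confined to the washout arm means masking. Cleaved PARP can confirm apoptosis.

Functional TP53 seems necessary, so I want genotypes and a responsive wild-type control. If the spheres stay negative, I will test whether the drug prevents starvation-induced ATF4. Glutamine restriction cannot settle this, because inhibition may either kill or protect starved cells.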